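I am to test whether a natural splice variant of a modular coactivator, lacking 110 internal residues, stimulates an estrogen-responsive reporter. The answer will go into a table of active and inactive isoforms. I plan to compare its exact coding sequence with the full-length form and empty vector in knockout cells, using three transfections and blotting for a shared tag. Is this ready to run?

A sizeable piece is missing from the middle of a protein, and I may see activity vanish. That is often hard to interpret, because a big gap can disable adjoining sequence or send the protein to the wrong compartment despite normal expression. To claim that these 110 residues carry the activity, I'd need fine deletions through them and their flanks, fragments, and length-matched replacements.

But my table asks only whether this isoform works. The construct is the very protein that cells make. If its gap disables a neighbor or shortens a necessary spacer, that is a real property of the variant, and the entry is the same.

I'll run it as written. I'll subtract the empty-vector signal from both forms, express the variant as a fraction of full length, and enter its activity on this reporter with the replicate variation.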